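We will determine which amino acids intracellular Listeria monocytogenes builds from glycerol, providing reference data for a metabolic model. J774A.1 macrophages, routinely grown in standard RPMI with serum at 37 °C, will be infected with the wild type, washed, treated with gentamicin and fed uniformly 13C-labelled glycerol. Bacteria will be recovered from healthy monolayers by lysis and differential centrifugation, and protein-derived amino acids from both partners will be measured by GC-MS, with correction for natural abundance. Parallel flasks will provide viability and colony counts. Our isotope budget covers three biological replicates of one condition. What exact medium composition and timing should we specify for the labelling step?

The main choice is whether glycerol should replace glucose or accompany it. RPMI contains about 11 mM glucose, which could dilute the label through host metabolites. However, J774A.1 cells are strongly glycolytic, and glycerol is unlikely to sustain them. Either choice carries a risk, so which failure would the planned controls catch? Starvation would show in the viability and colony counts. A tracer that never reached the bacteria would leave both looking excellent, and the whole isotope budget would be spent before GC-MS revealed anything.

Whether glucose causes that second failure cannot be worked out from the design. There is experimental evidence in infected J774A.1 cells, though not much, that as little as 2.5 mM glucose can abolish glycerol labelling in both partners, possibly by inhibiting host uptake. Standard RPMI should be expected to fail too. What works is withdrawing glucose completely, but for only about six hours.

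Grow the macrophages in standard RPMI. At infection, wash and switch to glucose-free RPMI with 20 mM uniformly labelled glycerol, 2 mM glutamine and 10 percent serum, dialysed as a precaution against residual glucose. Add gentamicin in that same medium, and harvest after about six hours at 37 °C. Include a glucose-fed infection among the parallel viability flasks, which costs no isotope.

If both protein fractions come back unlabelled, suspect failed delivery and draw no conclusion about bacterial glycerol use. Positive labelling will tell the model which amino acids can be built from glycerol, though it may overstate that contribution in glucose-fed cells.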